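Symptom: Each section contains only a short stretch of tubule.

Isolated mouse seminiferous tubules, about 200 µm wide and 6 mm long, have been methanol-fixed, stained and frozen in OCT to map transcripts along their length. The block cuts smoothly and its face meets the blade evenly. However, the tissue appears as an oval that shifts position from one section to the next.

Cause: The tubule froze tilted within the block. About 2° eliminates every full-length section, however well the face is aligned.

Remedy: Section a bed of plain OCT flat on the chuck, lock the head angle and mark the chuck's rotation. Recover an uncut tubule, keeping it cold, and remove its old OCT. Rest its entire length on the bed, which now matches the cutting plane. Add chilled OCT, freeze immediately and cut in the same orientation. RNA safety data are sparse, so first compare RNA integrity in transferred and untransferred spares.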